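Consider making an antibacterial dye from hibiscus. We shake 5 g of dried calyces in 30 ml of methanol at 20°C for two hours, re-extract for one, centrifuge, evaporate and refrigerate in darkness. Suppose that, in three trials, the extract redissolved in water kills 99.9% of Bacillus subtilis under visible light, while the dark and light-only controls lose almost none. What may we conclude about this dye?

A 99.9% kill takes, say, a million viable cells down to a thousand, while either extract or light alone leaves nearly all of them. I want to see whether anything incidental could produce that gap.

Hibiscus is rich in organic acids, and some methanol might survive evaporation. Even 0.1 ml left in a residue redissolved to 10 ml would be only about 1%, which is well below rapidly lethal levels. More decisively, the dark control contains the same acid and solvent and survives. Acidity might assist the light-driven killing, but it cannot explain it alone.

Could the preparation have changed the constituents? Three hours at 20°C is mild, and anthocyanins generally degrade much more slowly than that in cool, acidic methanol. Cold, dark storage slows losses further. Some plant acids may form methyl esters, and warm evaporation could cost some pigment, but I would not expect wholesale conversion. In any case, the material being judged is this extract, so such changes would not undo its measured activity.

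I also consider that a red solution absorbs light that the light-only control transmits. As a rough estimate, 10 mW absorbed by 1 ml warms it by 0.15°C per minute before heat losses, and it levels off several degrees above ambient. Killing vegetative Bacillus this thoroughly by heat needs roughly 50°C or more. That would take a much more intense source, and nothing here suggests one.

I conclude that the dye, as prepared, has reproducible light-dependent antibacterial activity against Bacillus subtilis, giving about a three-log kill at the tested concentration and light dose with negligible dark toxicity. Photosensitisation is the likeliest explanation. The result does not identify the active constituent or reactive species, nor does it establish activity against spores, against other organisms or on dyed fabric.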